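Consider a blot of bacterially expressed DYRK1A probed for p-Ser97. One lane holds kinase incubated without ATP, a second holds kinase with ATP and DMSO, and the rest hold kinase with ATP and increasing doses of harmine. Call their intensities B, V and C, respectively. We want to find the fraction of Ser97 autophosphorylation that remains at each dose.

First, make the kinase as Y319E or Y319D in E. coli at 6 °C. The reason is that each band sums old and new phosphate, so remaining activity is (C − B)/(V − B), which requires V to exceed B. Ser97 reacts during folding, so mature enzyme gives V ≈ B even after dephosphorylation. Cold expression lowers B, but wild type still gains nothing, apparently for lack of prior activation-loop tyrosine phosphorylation. An acidic residue must stand in for that phosphate, and it belongs at 319 because the Tyr321 equivalents aggregate. Thus cold lowers B, while the mutation raises V.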